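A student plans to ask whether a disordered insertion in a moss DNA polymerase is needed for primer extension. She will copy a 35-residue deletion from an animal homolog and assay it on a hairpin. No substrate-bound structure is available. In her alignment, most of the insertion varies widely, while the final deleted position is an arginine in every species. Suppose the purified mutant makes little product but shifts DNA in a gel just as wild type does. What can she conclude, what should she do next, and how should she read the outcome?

A hasty report would say that the insertion is needed for synthesis, and it might thereby credit 35 residues with the work of one.

**Question 1. What do her data establish?**

They show that something about the deletion impairs extension. It removes both a variable body and a conserved edge residue, and normal binding cannot tell those apart. Another substrate cannot either, since both would still be missing. In loop 2 of a fish Pol θ, such a deletion severely impairs hairpin extension through the loss of one boundary arginine, while the body is dispensable. Whether that arginine aligns the primer or its loss strains the hinge is unsettled. For the moss enzyme this is a risk to test, and the conserved arginine is her reason to test it.

**Question 2. What should she build and measure?**

The important step is to make two more proteins. One is her deletion with only the arginine restored. The other is an interior deletion that leaves both edges of the insertion alone. She should titrate these and the original mutant against wild type. A reasonable starting point is 0.5–500 nM enzyme, 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C, adjusted if the wild-type moss enzyme needs it. This endpoint could miss modest changes in rate or processivity. To confirm that the side chain matters, she can change it to alanine in the otherwise intact protein.

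**Question 3. How should she interpret the comparison?**

If the interior deletion stays active, that segment is dispensable in this assay. If restoring the arginine gives partial rescue, both boundary and body may contribute. If it gives none, she should check folding and try a smaller interior deletion. Some loop bodies do matter, and she should credit this one if hinge-sparing deletions and point mutations within it both impair a folded enzyme. If the arginine alone restores activity, she should attribute the defect to the boundary.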